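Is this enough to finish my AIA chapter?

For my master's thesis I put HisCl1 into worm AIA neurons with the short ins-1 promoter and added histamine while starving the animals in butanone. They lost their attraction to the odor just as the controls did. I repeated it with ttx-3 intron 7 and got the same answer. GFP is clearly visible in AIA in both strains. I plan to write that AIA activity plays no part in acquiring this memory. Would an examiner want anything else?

Using the cleanest available drivers and reading normal behavior as "no role" is standard practice, but it misses neurons whose loss can be covered by others. A second narrow promoter shares that blind spot. With AIA, both of yours can leave learning untouched where a wider gcy-28d driver removes most of it.

The informative test is whether AIA can restore learning while those other cells stay silent.

First, obtain or build gcy-28d::HisCl1::SL2::GFP. An injection concentration of 5 ng/µL is a reasonable start. Transgenes differ considerably, so tally expression cell by cell, and select for consistent AIA labeling along with others, such as AVF and ASI.

Second, establish the defect. Incubate food-deprived animals for 90 minutes in all four combinations of 0 or 1 mM butanone and 0 or 10 mM histamine. Give three washes, test on drug-free agar, and look for an odor-by-histamine interaction in a two-way ANOVA. Learning without the drug and attraction after the drug alone must both be normal.

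Third, and most important, take the channel out of AIA in that line. Coinject sense and antisense HisCl1 constructs at matching concentrations, driven by the long ins-1 promoter. Learning that reappears on histamine is positive evidence for AIA. Make unc-4 constructs to spare AVF as a comparison.

Fourth, repeat the knockdowns against GFP to see whether the RNA stays where you intended. Dim cells are difficult to verify, and ins-1 may reach ASI.

Fifth, run your existing drivers alongside, separately and combined. A combination that fails without histamine tells you nothing.

Finally, try chronic inhibition with gcy-28d::unc-103(gf). A defect adds support, but gives no timing and could involve undetected expression elsewhere.

Given recovery, write that AIA belongs to a circuit needed for this aversive memory. Redundancy is the likely explanation, although your drivers might just be weaker. For now, your data show only that learning persisted in those two strains.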